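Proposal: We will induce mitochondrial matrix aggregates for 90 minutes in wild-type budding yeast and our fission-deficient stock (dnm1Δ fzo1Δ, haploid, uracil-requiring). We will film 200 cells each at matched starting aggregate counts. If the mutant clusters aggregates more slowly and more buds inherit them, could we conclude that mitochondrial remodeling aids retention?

Review: A knockout judged by its outcome can mislead if a second mechanism maintains that outcome. The adhesion protein vinculin, for example, stays shut when only one of its two closing contacts is weakened. With DNM1 deleted alone, the second mechanism is the formation of nets that concentrate aggregates and disguise the retention defect.

Those nets require fusion, however, and this stock lacks FZO1. Its mitochondria remain tubular, which makes it the appropriate test strain.

The proposed result would therefore support the conclusion as worded, since remodeling covers both fission and fusion. Run the comparison as written, follow cells for at least 90 minutes, and report clustering together with the fraction of buds receiving aggregates.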